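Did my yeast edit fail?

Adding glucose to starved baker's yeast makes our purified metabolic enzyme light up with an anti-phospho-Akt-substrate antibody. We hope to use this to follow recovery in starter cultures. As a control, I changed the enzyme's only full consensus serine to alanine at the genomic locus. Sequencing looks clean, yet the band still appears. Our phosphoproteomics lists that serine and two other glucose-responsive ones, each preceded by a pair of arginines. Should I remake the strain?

Best answer: Keep the strain, since a surviving band is what I would predict. That reagent does not strictly need the arginine five residues back, and it can pick up PKA-type sites such as your other two may be. Your original serine could still be contributing in wild type.

Mutate the other two individually, then stack them onto your existing edit. Blot starved and refed samples, dividing phospho-signal by total enzyme. For each strain, calculate refed minus starved, relative to the same difference in wild type. Expect to need multiple edits before that rise disappears.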